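When does "nothing added" fail to mean "nothing there"? A binding protein normally melts at a higher temperature once given its ligand. Some purified preparations show no shift until repeatedly dialysed, probably because ligand from the producing cells has travelled with them.

Likewise, calcium switches the human channel TRPM2 into an inactive state that persists through a routine calcium-free wash. Residual calcium probably holds it there, since a stronger calcium scavenger allows partial recovery. Each supposed zero apparently contains enough to act.

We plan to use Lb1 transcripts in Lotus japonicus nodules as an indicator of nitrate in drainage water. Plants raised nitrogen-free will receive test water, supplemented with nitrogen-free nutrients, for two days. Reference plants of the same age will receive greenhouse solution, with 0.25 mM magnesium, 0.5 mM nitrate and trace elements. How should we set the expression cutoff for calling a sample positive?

The reference contains what the assay should detect, so any response to it gets defined as normal.

| Part | Protein | Channel | Nodules |
|---|---|---|---|
| Supposed zero | Purified sample | Washed channel | Reference plants |
| Background | Probably host ligand | Probably trace calcium | Greenhouse nitrate |
| What is missed | Binding | Recovery | Repression |

The cutoff would sit too low, and water carrying modest nitrate would pass as clean. Unlike a tightly bound ligand, this background can simply be left out.

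Fix the reference before the cutoff. Nitrate at 0.5 mM is tolerated for nodulation, but lowers Lb1 by about three-fifths in two days. Keep reference plants nitrate-free from inoculation onward, and base the cutoff on their variation. Run 0.5 and 5 mM as separate positive standards, with matching KCl controls, and check that the low standard scores positive before testing drainage water.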